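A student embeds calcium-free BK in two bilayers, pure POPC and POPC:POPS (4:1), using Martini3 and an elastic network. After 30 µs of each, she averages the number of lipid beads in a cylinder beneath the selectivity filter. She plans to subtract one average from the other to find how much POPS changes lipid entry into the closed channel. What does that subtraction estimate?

If a fraction p of frames is dry, mean occupancy is N = (1 − p)N(wet) + pN(dry). Atomistically, this pore usually dries, but her model can keep p near zero. Her subtraction then gives only ΔN(wet), while N(dry) may be much larger and ΔN(dry) nearly zero.

She must therefore simulate both terms in each bilayer. For N(dry), she removes cavity water and excludes it with a water-only repulsive sphere of radius about 1.1 nm, weakly restraining the backbone in both conditions. She reports both differences, since forced drying cannot supply p. Other networks are untested, so she should count water too.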